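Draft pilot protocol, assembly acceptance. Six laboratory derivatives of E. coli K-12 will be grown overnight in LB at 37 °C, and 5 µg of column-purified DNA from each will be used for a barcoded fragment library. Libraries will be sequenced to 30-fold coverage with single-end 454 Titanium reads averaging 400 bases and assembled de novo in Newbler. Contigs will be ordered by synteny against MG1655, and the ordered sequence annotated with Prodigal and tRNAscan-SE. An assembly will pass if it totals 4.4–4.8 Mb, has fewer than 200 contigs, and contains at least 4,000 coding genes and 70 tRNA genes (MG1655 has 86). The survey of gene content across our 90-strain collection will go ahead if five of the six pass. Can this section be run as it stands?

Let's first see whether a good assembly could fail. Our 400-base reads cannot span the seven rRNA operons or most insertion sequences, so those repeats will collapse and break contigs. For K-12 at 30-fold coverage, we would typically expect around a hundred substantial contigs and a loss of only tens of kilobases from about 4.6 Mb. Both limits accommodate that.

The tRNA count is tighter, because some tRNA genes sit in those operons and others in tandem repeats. We can afford to lose 16 of the 86, so it matters what becomes of a repeat after it breaks a contig. It might remain as one collapsed copy. It might also end up in a fragment too short to place by synteny, and we annotate only the ordered sequence. In that case every gene at the locus would go, while the total length hardly changed. The protocol allows either outcome, and we cannot reason our way to a count.

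A small amount of experimental evidence on this kind of pipeline suggests the result. Tandem arrays that break contigs tend to disappear whole, and most tRNAs in rRNA operons go too. A sound K-12 draft shows only about half its tRNA genes, in the mid 40s, and more coverage does not restore them. We would probably fail all six assemblies and cancel a workable survey.

So we should not run the section as it stands. We should lower the tRNA floor to about 40 and keep the other criteria. Since that figure is specific to this kind of pipeline, we should confirm it by putting MG1655 itself through the same sequencing, assembly and ordering. Missing tRNAs at repeat breaks should not be scored as real deletions in the survey.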